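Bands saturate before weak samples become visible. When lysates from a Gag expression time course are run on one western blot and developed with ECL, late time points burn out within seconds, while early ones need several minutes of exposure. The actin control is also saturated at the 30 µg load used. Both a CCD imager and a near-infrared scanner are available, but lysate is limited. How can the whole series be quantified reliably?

Use the near-infrared scanner with fluorescent secondaries and load less, since it offers a wider linear range than ECL.

- First run a twofold dilution series of a late lysate, from about 10 µg downward, to find the linear range.
- Load early samples at 10 to 20 µg and dilute late ones into that range, correcting for dilution. Include the dilution series on each blot.
- Replace actin with a total protein stain, imaged before blocking, because actin saturates readily.
- Use low-fluorescence PVDF or nitrocellulose, detect Gag at 800 nm, and reject saturated bands.

If early bands remain invisible, use the CCD with several unsaturated exposures linked by shared standards, or try a p24 ELISA for HIV Gag. Report anything below the lowest standard as unquantifiable.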